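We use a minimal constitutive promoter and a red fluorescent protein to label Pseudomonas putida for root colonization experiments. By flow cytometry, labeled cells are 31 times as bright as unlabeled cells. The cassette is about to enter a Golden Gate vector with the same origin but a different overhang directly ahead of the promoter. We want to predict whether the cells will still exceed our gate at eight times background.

Begin with the source of the signal. Measured brightness is autofluorescence, a, plus reporter light, S, so B = 1 + S/a. Reporter light depends on transcription, which depends on all the DNA that polymerase touches. That includes bases upstream of the -35 box, where the overhang remains as a scar. Identical parts therefore need not give identical S.

If S falls f-fold while a stays fixed, brightness becomes 1 + (B - 1)/f. In E. coli, four scar bases can make f exceed ten. Allowing tenfold here gives 1 + 30/10 = 4, which misses the gate.

It follows that we should keep the old junction or replace the contacted DNA with something that travels with the promoter. Any spacer has its own effect, however neutral its design, so we must choose by measurement. Insert 36 random bases between scar and promoter at the weakest junction, measure about two 96-well plates of clones, and retest and sequence those matching the original brightness.

This is unvalidated in P. putida, so measure both junctions first and check the final construct.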